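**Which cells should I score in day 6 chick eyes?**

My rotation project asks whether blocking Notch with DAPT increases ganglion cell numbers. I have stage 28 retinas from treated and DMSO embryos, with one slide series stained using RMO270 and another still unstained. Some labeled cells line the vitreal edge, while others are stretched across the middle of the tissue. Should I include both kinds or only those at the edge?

**Best answer:** Neither choice isolates ganglion cells. RMO270 detects neurofilament-M, which all types of retinal neuron express temporarily, including other precursors at that edge. Extra neurogenesis of any kind could raise your count.

Use the spare series to count Islet1-positive, Prox1-negative nuclei through the full depth of matched central regions. Since it is day 6 and DAPT can advance differentiation, leave out choline acetyltransferase-positive cells or verify with Brn3a. Otherwise, early cholinergic amacrine cells can slip through. This remains a marker-based estimate, so check both groups for AP2α overlap too.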